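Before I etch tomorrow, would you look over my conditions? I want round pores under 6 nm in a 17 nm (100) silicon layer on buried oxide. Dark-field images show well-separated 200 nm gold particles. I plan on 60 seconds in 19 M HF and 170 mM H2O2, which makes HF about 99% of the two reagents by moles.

Drop the peroxide to 16–20 mM while holding HF at 19 M. An HF excess predicts straight pores in bulk wafers, but on your film, 170 mM can drive gold laterally, carving thin slits up to micrometers long. Make up water, 49% HF and 30% H2O2 at 160:320:1 by volume just before use. Use 10–20 µL with full HF protection, as skin contact can kill. This concentration window is only roughly established, so check one chip across several micrometers by SEM, and halve the peroxide again if you see slits.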